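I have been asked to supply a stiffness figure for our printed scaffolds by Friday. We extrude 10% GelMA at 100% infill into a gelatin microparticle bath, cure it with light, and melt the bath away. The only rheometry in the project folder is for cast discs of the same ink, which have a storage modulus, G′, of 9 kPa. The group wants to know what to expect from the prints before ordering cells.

My first instinct is to allow for a little dilution and porosity and write down 3 kPa. That would probably be several times too high. Infill only tells me where the nozzle travels. Bath particles probably get caught in the ink and melt out, leaving pores throughout, and the print can end up more than an order of magnitude softer than a casting.

So I will divide by 15–20, which gives 450–600 Pa. I will report "roughly 0.5 kPa, possibly lower" and call it an order-of-magnitude estimate, since the evidence for that factor is narrow and our ink or bath may behave differently.

To replace it, I need about three independent print batches with castings from the same ink. After bath removal, I will measure both at 37 °C, 1% strain and 0.1 rad/s and calculate our own ratio. I also want wet mass over freeze-dried mass after a day in warm culture medium. Doubled swelling would fit severe softening, though only the rheometer can give me the modulus.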